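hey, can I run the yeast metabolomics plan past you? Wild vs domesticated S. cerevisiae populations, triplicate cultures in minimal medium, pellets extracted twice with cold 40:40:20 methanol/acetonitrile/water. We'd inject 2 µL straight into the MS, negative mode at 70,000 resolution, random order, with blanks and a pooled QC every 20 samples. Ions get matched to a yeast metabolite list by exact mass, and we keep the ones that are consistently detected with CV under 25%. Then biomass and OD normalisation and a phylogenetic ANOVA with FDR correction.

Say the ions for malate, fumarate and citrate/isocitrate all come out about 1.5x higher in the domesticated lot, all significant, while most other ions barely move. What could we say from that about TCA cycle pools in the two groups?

Direct injection measures the ion current at each mass, so it sums everything with the same formula and responds to competition in the spray. The relevant ions lie near m/z 133.014 for malate, 115.004 for fumarate and 191.020 for citrate/isocitrate. A resolution of 70,000 separates these from most neighbours of different formula, and these acids are abundant in yeast. An obscure isomer would have to supply a large share of the signal to create a 1.5-fold rise, which is unlikely for malate or citrate/isocitrate.

If the pools were really equal, differences in ion suppression or extracted biomass could still separate the groups. Those effects would tend to move many ions, though, whereas most barely change here. Suppression confined to three related acids is a much less likely explanation than a real difference, and randomisation and pooled QCs cover instrument drift.

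The more credible overlap is that malate can lose water in the source, producing an ion with exactly fumarate's formula. Since malate is usually the larger pool, even modest fragmentation could supply much of that signal. This weakens fumarate as independent evidence, but the fragment would still be reporting increased malate, and it cannot explain the citrate/isocitrate rise. Fumarate is also likely to follow malate biologically, because fumarase interconverts them readily.

The reasonable reading is that domesticated populations have larger pools of these TCA cycle acids under this growth condition, by about 1.5-fold in signal for malate and combined citrate/isocitrate. Fumarate probably rises too, although a separate claim about it would need chromatographic separation or a malate standard to measure the fragment's contribution. These are whole-cell pools, so they do not establish greater cycle flux, more respiration or a specifically mitochondrial change.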